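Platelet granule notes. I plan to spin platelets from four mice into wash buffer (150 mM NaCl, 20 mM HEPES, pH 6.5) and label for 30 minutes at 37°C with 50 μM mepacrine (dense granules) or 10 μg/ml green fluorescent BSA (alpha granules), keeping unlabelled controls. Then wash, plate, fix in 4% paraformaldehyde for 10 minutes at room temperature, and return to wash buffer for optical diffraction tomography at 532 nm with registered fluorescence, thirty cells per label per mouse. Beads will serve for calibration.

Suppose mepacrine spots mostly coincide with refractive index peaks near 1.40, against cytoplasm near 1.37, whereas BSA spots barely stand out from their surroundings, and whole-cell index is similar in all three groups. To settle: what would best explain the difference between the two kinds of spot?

I picture the platelet being spun into mildly acidic, calcium-free buffer, which discourages activation. During the warm half hour, mepacrine crosses its membranes and collects in acidic granules already packed with nucleotides, serotonin, polyphosphate and divalent cations. Plating may provoke some secretion, but granules that still hold dye have evidently not emptied.

Then comes fixation, which could change the cell's volume or let small solutes escape. Similar whole-cell indices cannot exclude that, since all three groups are fixed. However, against buffer near 1.335, going from 1.37 to 1.40 means nearly doubling the dry mass concentration. Even 10% shrinkage would add only roughly 0.004, across the whole cell. Fixation could shift my absolute values, but it is unlikely to create these peaks.

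Could the accumulated dye create them? An excess of 0.03 needs roughly 150 mg/ml of extra material, or several hundred millimolar mepacrine. Even tens of millimolar would supply only a small part. A whole-cell average would miss such a local effect, so I would confirm that the unlabelled tomograms contain comparable peaks.

Meanwhile, BSA enters through the canalicular system and endosomes, and after thirty minutes some will still be in transit. What reaches alpha granules sits in hydrated protein, surrounded by protein-rich cytoplasm and many other alpha granules near the resolution limit. I would expect little contrast from that mixture, so this limits how precisely I can assign an alpha granule index without explaining away the mepacrine peaks.

My best explanation is a native difference in contents. Dense granules hold cargo concentrated enough to stand out optically, whereas the BSA-labelled compartments resemble their surroundings at this resolution. I would report 1.40 as the apparent index of dense granules in fixed platelets, probably lowered by blurring, and would not rely on index alone to locate alpha granules.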